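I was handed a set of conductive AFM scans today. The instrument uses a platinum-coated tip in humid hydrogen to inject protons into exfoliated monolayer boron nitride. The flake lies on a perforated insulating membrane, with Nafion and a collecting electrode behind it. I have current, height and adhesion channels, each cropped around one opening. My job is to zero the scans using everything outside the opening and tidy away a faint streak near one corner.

Current appears wherever protons have a complete route to the collector, and that route can run sideways beneath the crystal. A wrinkle reaching a Nafion-backed opening could provide one, probably through water in its cavity. Supplying protons from a solid tip would not remove that route, so I cannot assume everything outside the circle is zero.

First I will overlay the streak on height and adhesion and look for a ridge a few nanometres high. Its position in the corner matters, because it might lead to an opening outside the crop. I need a wider image of the coated sample that includes the neighbours.

I will also rescan in another direction, since ridges can disturb tip contact. If the current stays on a ridge that reaches an opening, I will keep it as probable channel transport. If there is no connection, I will look for leakage or damage. The evidence for such channels is slim, and the water is only inferred.

My zero will come from flat supported patches clear of ridges and rims. Including the streak would make me subtract too much everywhere.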